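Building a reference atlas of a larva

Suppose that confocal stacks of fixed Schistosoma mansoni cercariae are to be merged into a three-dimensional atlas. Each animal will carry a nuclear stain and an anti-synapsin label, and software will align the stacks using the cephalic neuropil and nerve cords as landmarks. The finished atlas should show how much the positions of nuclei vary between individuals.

Alignment depends on visible landmarks. Routine Proteinase K treatment impairs cercarial synapsin staining, and the resulting registration errors could pass for anatomical variation. Omit both digestion and post-fixation.

One workable preparation is a 2-hour fix in 4% formaldehyde in artificial pond water, followed by 20 minutes in PBS with 1% SDS. After rinsing and blocking, apply the anti-Drosophila synapsin monoclonal. Detect it with peroxidase-conjugated secondary (1:100, 2 hours, room temperature), a 2-hour wash and fluorescein tyramide (1:50). Build the atlas from these undigested specimens.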